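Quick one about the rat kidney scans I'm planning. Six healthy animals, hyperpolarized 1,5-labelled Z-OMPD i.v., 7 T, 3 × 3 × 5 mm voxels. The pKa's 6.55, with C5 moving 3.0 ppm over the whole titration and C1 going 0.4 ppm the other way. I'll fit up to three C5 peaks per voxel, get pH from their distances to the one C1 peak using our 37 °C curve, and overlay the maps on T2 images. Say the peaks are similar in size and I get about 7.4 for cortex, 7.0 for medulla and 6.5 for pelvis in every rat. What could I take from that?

What differs from the calibration, I notice, is the reference. In a tube, C1 and C5 experience the same pH, whereas in a mixed voxel each C5 is measured against a blended C1. Shared field offsets cancel, but the pH dependence of C1 doesn't quite, so I need its size.

At pH 7.4, 7.0 and 6.5, the deprotonated fractions are about 0.88, 0.74 and 0.47. The C1 lines then span only 0.16 ppm and, with similar amplitudes, blend at a fraction near 0.70. That misplaces the reference by about 0.07, 0.02 and 0.09 ppm respectively. Because C1 moves opposite to C5, the error pulls each reading towards the middle. Working backwards, I get roughly 7.5, 7.0 and 6.45 for fully mixed voxels. The bias would recur in every rat, but it is at most about 0.1 unit and slightly understates the gradient.

The medium differs too, since medullary fluid and urine are saltier than plasma. I would allow roughly 0.1–0.2 unit for a shifted pKa there, which is well short of explaining a 0.9-unit spread.

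I also wonder about the anatomical labels, because these voxels are large for a rat kidney and contain both vessels and tubules. The C5 peaks are about 30 and 60 Hz apart at 7 T, so decent shimming should separate them, but their locations must come from where each is strongest on the T2 overlay. That should distinguish outer from central kidney, although the boundaries will blur.

I would take this as good evidence of three reproducible pH compartments in healthy kidney, becoming more acidic from cortex through medulla to pelvis, as expected from blood-rich cortex and acidified urine. The values are approximate extracellular and luminal pH, good to roughly 0.1–0.2 unit, and the shared C1 reference doesn't change that conclusion.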